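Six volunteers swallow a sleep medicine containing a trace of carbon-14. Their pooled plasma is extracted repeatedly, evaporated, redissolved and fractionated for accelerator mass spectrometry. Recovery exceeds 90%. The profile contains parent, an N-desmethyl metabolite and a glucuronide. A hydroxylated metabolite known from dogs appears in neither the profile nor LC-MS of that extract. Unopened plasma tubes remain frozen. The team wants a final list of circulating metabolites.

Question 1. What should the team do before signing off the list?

Analyze the unopened plasma with as little handling as possible. Thaw tubes spanning the profiled times, precipitate once in the cold, skip evaporation and promptly run high-resolution LC-MS beside the processed extract. Search for all known metabolites, including parent plus 15.995 Da and minus 14.016 Da. Confirm by retention time and fragmentation, then compare metabolite-to-parent signal ratios between preparations.

Question 2. Why are high recovery and two agreeing instruments insufficient?

Both instruments examined the same extract, and recovery counts carbon-14 in any molecule. An N-hydroxymethyl metabolite can lose formaldehyde during preparation and join the expected N-desmethyl peak, leaving a normal-looking profile. Evidence for this in profiling work is limited, so test conversion by putting spiked blank plasma through both procedures.

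Question 3. Suppose the hydroxylated compound appears only with minimal handling. What belongs in the report?

Call it circulating but unquantified, and describe the N-desmethyl value as a possible sum of both. LC-MS responses vary between compounds, so an amount requires a calibrated assay with stability controls.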